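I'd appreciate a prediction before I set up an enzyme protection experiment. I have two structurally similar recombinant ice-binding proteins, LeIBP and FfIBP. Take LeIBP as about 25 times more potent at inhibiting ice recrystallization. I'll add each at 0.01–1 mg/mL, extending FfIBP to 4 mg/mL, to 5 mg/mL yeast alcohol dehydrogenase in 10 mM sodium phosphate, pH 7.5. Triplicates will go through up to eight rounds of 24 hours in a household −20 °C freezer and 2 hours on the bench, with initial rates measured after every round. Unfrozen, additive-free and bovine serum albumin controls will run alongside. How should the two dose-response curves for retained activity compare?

If protection follows recrystallization inhibition, 0.01 mg/mL LeIBP should resemble 0.25 mg/mL FfIBP, and 4 mg/mL FfIBP should resemble 0.16 mg/mL LeIBP. The ranges therefore overlap usefully. A day at −20 °C followed by slow thawing also gives ice time to coarsen, so there is a process to inhibit.

Repeated freezing might inactivate the ice-binding proteins, especially as sodium phosphate acidifies on freezing. Erasing the difference would require LeIBP to lose about 96% of its activity, roughly a third per round, while FfIBP survived. These compact proteins generally tolerate freezing much better than a zinc-containing tetramer such as ADH, so that is unlikely.

Nonspecific protection matters more at the top of the range. At 0.01 to 0.1 mg/mL, an additive contributes only 0.2 to 2% extra protein, whereas 4 mg/mL contributes 80%. High FfIBP doses may therefore gain some protection unrelated to ice binding, which mass-matched albumin will estimate.

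Saturation could also hide part of the separation. LeIBP at 0.01 mg/mL is roughly 0.4 µM, already within the range where potent ice-binding proteins work, so its curve may start partway up. A few lower doses would help locate its midpoint.

The LeIBP curve should lie well to the left, reaching comparable protection at roughly ten to a few tens of times less protein, though not necessarily exactly 25. LeIBP should level off early, while FfIBP should need tenths of a milligram to milligrams per millilitre to approach it. The gap should be clearest at low to intermediate doses after several rounds.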